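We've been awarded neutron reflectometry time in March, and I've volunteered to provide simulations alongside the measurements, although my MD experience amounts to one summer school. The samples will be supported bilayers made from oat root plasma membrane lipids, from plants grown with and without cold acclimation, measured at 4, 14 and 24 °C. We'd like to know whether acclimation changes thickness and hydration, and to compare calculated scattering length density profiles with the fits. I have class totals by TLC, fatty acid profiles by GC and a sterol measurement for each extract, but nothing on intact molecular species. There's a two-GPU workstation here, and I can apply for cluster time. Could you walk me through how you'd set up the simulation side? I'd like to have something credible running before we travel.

I'd build two atomistic bilayers, acclimated and control, in CHARMM-GUI and run them in GROMACS with CHARMM36. Use eight to twelve lipids matching your class totals and fatty acid profiles, keeping the 18:2 and 18:3 chains so the models don't stiffen artificially when cold. Putting 16:0 at every sn-1 position makes at least half the phospholipid chains saturated, so include species such as 18:2/18:2 as needed to match your GC totals. Simplifying doesn't stiffen every mixture, so check area and tail order against one fuller composition at 277 K.

Oat membranes are rich in glucosylceramide, free sterols and sterol glycosides, including acylated forms, so check what your sterol assay counted and which parameters are available. Chain pairings will be guesses, so test one alternative and save extract for LC-MS.

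Start with 100 to 150 lipids per leaflet, 50 waters per lipid and your experimental salt. Keep CHARMM-GUI's settings, with 2 fs steps and semi-isotropic pressure coupling. Equilibrate at 297 K for 300 ns, then branch to 287 and 277 K. Aim for three independent builds and 0.5 to 1 µs per run, discarding data while area or thickness drifts.

That totals 9 to 18 µs, probably one to three months on your workstation, so apply for cluster time now and run 297 and 277 K first.

Calculate scattering length density from atom number densities for each contrast, allowing for exchangeable hydrogens. Omit the support from the MD, then add silicon, oxide, a water gap and roughness in refnx to compare directly with reflectivity. Trust acclimation trends more than absolute thicknesses.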